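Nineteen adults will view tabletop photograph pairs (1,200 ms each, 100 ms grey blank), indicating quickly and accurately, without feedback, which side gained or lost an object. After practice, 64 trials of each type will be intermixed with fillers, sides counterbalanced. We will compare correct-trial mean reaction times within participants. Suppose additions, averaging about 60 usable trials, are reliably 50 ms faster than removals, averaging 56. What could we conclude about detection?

Because you are analysing only correct trials, I would first consider whether people simply trade accuracy for speed on additions. Your counts point the other way. About 60 of 64 additions are usable, roughly 94%, against 56 of 64 removals, roughly 88%. If most exclusions are errors, additions are both faster and more accurate. Intermixing the trials also prevents participants from setting a different level of caution for each type in advance.

The unequal exclusions could also bias the means, since you keep slightly different subsets of trials. However, the missed removals are probably the hardest ones, so losing them should make removals look faster and shrink your effect. To create a 50 ms difference, the four extra lost trials would have to be roughly 750 ms faster than the retained removals, which is implausible. Having 60 trials rather than 56 otherwise only changes precision slightly.

The remaining question is where the time is saved. An added object is visible while the participant responds, whereas a removed one must be located from memory of the first photograph. Reaction time includes noticing the change, locating it and choosing a response, and any of these could contribute. That limits claims about mechanism, but it is part of the natural difference between appearance and disappearance. The blank interrupts the local transient for both types, and counterbalancing handles side preferences.

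You could reasonably conclude that people detect and locate additions more efficiently than removals in these displays, with a response advantage of about 50 ms and no sign of a speed-accuracy trade-off. Report error rates alongside the times. The result fits an attentional priority for new objects, although it would not by itself establish automatic capture or show that the whole 50 ms arises in early perception.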